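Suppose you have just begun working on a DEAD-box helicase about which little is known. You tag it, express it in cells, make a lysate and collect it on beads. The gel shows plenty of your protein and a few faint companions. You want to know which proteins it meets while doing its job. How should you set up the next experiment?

Keep the wild-type enzyme, and lyse with 1 mM EDTA in place of magnesium, adding no ATP. Without magnesium, hydrolysis stops, and partners may stay aboard. Alongside it, run magnesium alone and magnesium with ATP or AMP-PNP, because nucleotide secures some partners and drives others off. Why not borrow Vasa's famous trap, the glutamate-to-glutamine change in motif II? Because in another helicase it can hold RNA yet bind proteins worse. Chelation is not widely tested either, so compare partner recovered per unit of bait against a negative control before committing.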